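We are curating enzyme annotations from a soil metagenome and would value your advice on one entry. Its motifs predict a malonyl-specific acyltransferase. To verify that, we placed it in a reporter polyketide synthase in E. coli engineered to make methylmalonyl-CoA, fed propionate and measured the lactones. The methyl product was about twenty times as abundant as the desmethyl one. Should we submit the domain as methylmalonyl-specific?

List its specificity as undetermined for now. Your cells probably contain far more methylmalonyl-CoA than malonyl-CoA, enough for a true malonyl enzyme to produce that result.

Repeat the assay with the malonate importer MatC and ligase MatB expressed, feeding 20 mM neutralized sodium malonate plus 20 mM propionate. Run controls omitting matBC, malonate and both. This can move the ratio upwards of a hundredfold and reverse your assignment, though an unfamiliar domain may respond differently. Annotate from the supplemented result, confirming that desmethyl titre increased. If nothing shifts, measure malonyl-CoA before relabelling the entry.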